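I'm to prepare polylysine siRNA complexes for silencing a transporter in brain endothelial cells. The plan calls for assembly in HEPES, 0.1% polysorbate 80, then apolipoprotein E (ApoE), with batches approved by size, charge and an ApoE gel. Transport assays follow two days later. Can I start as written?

Nothing in that approval tests function, and early signs can stay reassuring when later requirements fail. I remember that replacing the protein Mff can restore mitochondrial fission while leaving interferon induction defective. My gel could be equally hollow evidence, and I'd mistake failed delivery for an unimportant transporter.

In polyethyleneimine polyplexes, polysorbate can shut down uptake despite ordinary size and charge and increased ApoE binding, possibly through disassembly in medium. For polylysine I can only suspect it, so I'll compare uptake with and without surfactant alone.

My working batch will get ApoE directly, at 12.5 µg/mL for one hour, and must show knockdown before any transport assay. Polyethyleneimine gains little from direct coating, so if polylysine also disappoints, I'll try a hydrophobic polymer, which should gain more.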